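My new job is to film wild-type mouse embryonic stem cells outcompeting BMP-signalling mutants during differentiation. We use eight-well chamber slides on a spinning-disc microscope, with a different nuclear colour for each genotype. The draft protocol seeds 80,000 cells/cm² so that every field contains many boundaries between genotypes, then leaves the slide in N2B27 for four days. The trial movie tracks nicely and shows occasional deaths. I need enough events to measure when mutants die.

Filling each field gives me more contacts to watch, but it may give me fewer deaths. These mutants are generally cleared best in sparse cultures. They depend on ATF4, which amino acid shortage induces, and their neighbours apparently kill them by increasing their uptake of L-proline, which represses it. A packed, unfed chamber probably runs short of proline just as a culture plate would. So I want lighter seeding, regular feeding and more stage positions.

First, I will work out cell numbers from the chamber area, aiming for 20,000 total cells/cm² split equally between colours. I will bracket that with 10,000 and 40,000 and keep 80,000 for reference. Not every lab sees the same density trend, so it needs checking on these slides. Every density gets single-genotype chambers with the same total number of cells and the same illumination.

Second, I will schedule a daily pause to exchange a constant volume of medium containing about 0.2 mM proline. I won't spike in a large dose to avoid feeding. An additional 0.5 mM makes even wild-type cells alone undergo apoptosis, and I would be timing the wrong deaths.

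Third, I will record through days three and four, because competition only starts around day three. From whole-chamber tile scans on both days, I will divide mutant numbers by the numbers seeded, then compute elimination = 1 − (expansion with wild type / expansion alone). The final movies will use the density that scores highest while the unmixed chambers still grow well.

Fourth, I will stain a parallel slide on day three, expecting mutant ATF4 to be bright alone and dim in mixtures. Mutants should be spared by 20 nM halofuginone, or by 48 hours without proline starting on day one.

Finally, I will assay proline in medium from the packed chambers and try restoring it. That will test whether depletion explains our quiet movie.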